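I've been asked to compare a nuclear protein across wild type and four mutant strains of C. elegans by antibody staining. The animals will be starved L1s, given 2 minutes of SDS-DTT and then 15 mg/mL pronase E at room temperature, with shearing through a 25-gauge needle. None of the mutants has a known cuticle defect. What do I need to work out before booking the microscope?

Mostly I need to know when to stop each digestion. Borrowing the wild-type time could leave one mutant sealed and another in pieces, since strains seem to need anywhere from about 7 to 30 minutes. That evidence is anecdotal, so I'll check mine.

I'll pilot duplicate pellets of every strain on two days, matching age, size (40 µL at most), reagents and shearing, with the labels coded. Starting before 7 minutes, I'll look at a 1–2 µL drop under the dissecting microscope every few minutes. As fragments and single cells begin to increase, I'll note the time and add 900 µL of egg buffer per 100 µL of pronase. A control antibody should then stain internal cells in all five strains, with the cells I need still present.

Why would strains with apparently normal cuticles differ? Nobody knows, but watching the tubes doesn't require an explanation. If the pilot times all agree, I'll use one time with spot checks. Otherwise, I'll monitor every tube.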